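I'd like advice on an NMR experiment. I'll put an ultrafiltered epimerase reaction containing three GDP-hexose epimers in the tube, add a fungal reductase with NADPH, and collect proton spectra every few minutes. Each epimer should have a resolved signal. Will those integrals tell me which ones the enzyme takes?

Each integral reflects everything that makes or removes that epimer, including conversion into one being consumed. Several can therefore fall with only one substrate. This occurs despite filtration with one *Campylobacter jejuni* epimerase and protocol; check for it in yours, since NMR detection cannot prevent it.

Integrate the emerging product signals, starting within five minutes, and determine their configurations where possible. Compare a reductase-free tube, starting isomer never exposed to epimerase and, ideally, a mixture containing fewer epimers. Credit the enzyme with only those epimers you can connect to products.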